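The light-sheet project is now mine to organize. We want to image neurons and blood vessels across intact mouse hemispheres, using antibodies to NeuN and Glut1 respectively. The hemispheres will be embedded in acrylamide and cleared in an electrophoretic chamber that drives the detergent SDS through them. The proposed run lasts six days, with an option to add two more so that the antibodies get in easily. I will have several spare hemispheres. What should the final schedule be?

I can't treat those extra days as free. In 500 µm acrylamide-embedded mouse cortex cleared in SDS at 37°C, 18-hour NeuN and Glut1 stains reach less deeply after three days than after two. If my chamber does something similar, I could get beautifully transparent hemispheres with unlabeled interiors. Labs report differing results, and whole hemispheres may need far more than the two days that suit sections, so I need my own time course.

First, I'll fix and embed the spares identically, then clear them for two, four, six and eight days. That covers the proposed run, its extension and two shorter options. Current, temperature and buffer will stay constant.

Second, I'll give them equal washes and stagger the starts so that all can be stained together. Each gets the same antibody concentration for 24 hours at room temperature. I don't expect that to fill a hemisphere. It lets me compare how far the label advances.

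Third, I'll image from the surface through the center at matching locations, holding laser power, exposure and sheet geometry fixed. Surface views could hide a difference. So could the nuclear dye DAPI, which looks unchanged in cortical sections even when antibody staining declines.

Fourth, I'll subtract background and plot each label against distance from the nearest surface. I'll record its brightness and the distance at which it falls to half maximum. Both count, because an antibody that barely binds can look evenly distributed.

Fifth, I'll keep six days if it is no worse than the shorter runs, and extend it only if eight is better. If six is worse, I'll take the best shorter run that lets me image the center.

Finally, I'll stain a spare for much longer at the chosen clearing time. Whether that can make up for prolonged clearing is unsettled. If its center labels well, I'll adopt that schedule. If not, I'll cut the hemispheres into slabs that need less clearing.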